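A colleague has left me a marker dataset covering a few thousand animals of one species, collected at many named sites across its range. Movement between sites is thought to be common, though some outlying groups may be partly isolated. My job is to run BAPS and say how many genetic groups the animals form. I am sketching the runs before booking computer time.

A partition of sites is itself a partition of animals, with the same log marginal likelihood under identical data and model. So I will cluster sites first and make their best score my target. Individual runs that fall short have missed the optimum, however repeatable they look. This can happen because maximum K also controls how finely the search starts, letting small, faintly distinct groups vanish. I will push that maximum into the hundreds, or initialize from the site solution if possible, until individual scores match or beat the target and settle.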